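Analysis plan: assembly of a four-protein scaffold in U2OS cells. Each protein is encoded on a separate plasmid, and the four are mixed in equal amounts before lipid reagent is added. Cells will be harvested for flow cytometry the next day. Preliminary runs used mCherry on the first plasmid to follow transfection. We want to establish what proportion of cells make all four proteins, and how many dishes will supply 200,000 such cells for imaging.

The primary endpoint will be the fraction of live singlets positive for four distinguishable reporters, one per plasmid. mCherry alone cannot establish this. Although lipofected cells take up thousands of plasmid copies, as few as a third of expressing cells may detectably express all four plasmids, so about half of the red cells could be incomplete.

Single-plasmid transfections will provide the unmixing references. Four further controls, each lacking one plasmid, will set the threshold for the missing reporter. We will tabulate any-positive and all-positive fractions separately.

A pilot will compare fixed total DNA with a full dose of each plasmid for all-positive yield, geometric mean intensity and toxicity. We do not expect additional DNA to restore co-expression. The number of dishes will equal 200,000 divided by the product of live cells per dish, all-positive fraction and sort recovery. Collected cells will be reanalyzed for purity.

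The one-third expectation rests on narrow evidence, and efficient transfection may exceed it, so our pilot value will replace it. We will choose bright reporters, since dim ones make complete cells look partial.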